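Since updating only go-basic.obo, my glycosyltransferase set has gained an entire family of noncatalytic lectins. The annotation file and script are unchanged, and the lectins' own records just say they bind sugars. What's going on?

Most likely the new ontology has added or changed a relationship that your script follows, connecting one of the lectins' terms to glycosyltransferase activity. Their own records would look the same, because the membership is inherited. Even is_a links can be wrong, and evidence filters won't catch that.

Take one lectin and print every path from its annotated GO IDs to GO:0016757 under both releases, including relationship types. The step that differs should identify the cause.

If it is a regulates or part_of link, restrict this set to is_a. If the script remapped an obsolete or merged ID, check the replacement, and never follow "consider" suggestions automatically. If the path is entirely is_a and wrongly makes sugar binding catalytic, report it on the GO ontology tracker. Subtract the misplaced term and its descendants from your allowed terms, then rebuild from direct annotations, which keeps enzymes that also have lectin domains.

Meanwhile, pin the old release and compare your other sets, which may have changed too.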